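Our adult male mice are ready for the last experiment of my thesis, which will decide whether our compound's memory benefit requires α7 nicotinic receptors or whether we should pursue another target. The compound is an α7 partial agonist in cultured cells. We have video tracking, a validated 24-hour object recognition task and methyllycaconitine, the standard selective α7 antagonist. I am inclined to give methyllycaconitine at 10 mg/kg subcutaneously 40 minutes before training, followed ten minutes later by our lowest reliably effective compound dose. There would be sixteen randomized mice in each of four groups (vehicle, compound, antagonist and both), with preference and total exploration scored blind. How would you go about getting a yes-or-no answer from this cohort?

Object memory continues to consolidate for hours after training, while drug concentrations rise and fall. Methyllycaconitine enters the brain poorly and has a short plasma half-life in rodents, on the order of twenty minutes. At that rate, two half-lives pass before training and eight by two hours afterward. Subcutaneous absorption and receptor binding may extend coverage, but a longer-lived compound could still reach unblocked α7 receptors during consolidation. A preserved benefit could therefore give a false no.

Is blockade adequate even at its peak? A competitive antagonist holding half the receptors only doubles the agonist concentration required, so finding drug in the brain would not be enough. You need evidence that the receptors themselves are blocked.

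Nothing in the design reveals whether this dose achieves that. What has been found experimentally is that 10 mg/kg may occupy only a small minority of brain α7 sites. Support for that is limited, and systemic dosing does block agonists in some laboratories, so it is a risk to test.

Keep your four groups, but use NS-6740, which enters the brain well and desensitizes α7, at 10 mg/kg subcutaneously on the same schedule. First, in separate mice, confirm near-complete occupancy by ex vivo binding at training and during consolidation. Also check that it leaves memory intact at a delay where controls remember. With normal exploration, abolition of the benefit would then support α7 dependence fairly strongly, while a clearly undiminished benefit would argue against a need for α7 channel activation.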